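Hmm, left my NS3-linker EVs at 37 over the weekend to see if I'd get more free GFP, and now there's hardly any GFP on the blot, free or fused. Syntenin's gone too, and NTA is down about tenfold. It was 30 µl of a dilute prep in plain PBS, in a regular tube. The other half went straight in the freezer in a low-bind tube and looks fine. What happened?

Your vesicles most likely stuck to the tube. A small, dilute sample in plain PBS adsorbs readily, and losing particles, syntenin and GFP together means this isn't about cleavage. Degradation or contamination is less likely.

1. Rinse the original tube with 20 µl of hot SDS sample buffer and blot it. Recovered GFP and syntenin would confirm adsorption.
2. Use the frozen half as it is, since NS3 cleavage seems to stall once vesicles are isolated. For more free GFP, omit any NS3 inhibitor during production, or change the linker.
3. To check that warming adds nothing for your construct, use low-bind tubes with at least 100 µl of concentrated, sterile-filtered prep. Add 0.1% BSA, with a buffer blank for NTA, and use a heated lid to limit evaporation. Take separate tubes at 0, 4, 8 and 24 hours, and compare free GFP as a fraction of total.

If syntenin still disappears, suspect degradation and repurify by SEC. Avoid serine protease inhibitors, which may also block NS3.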